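Equipment has chemistry of its own, and its surfaces can capture dissolved molecules through a multitude of small attractions. In single-molecule fluorescence, for example, labelled protein adheres to the tiny metal wells in which binding is observed. Its light mimics the real signal, so the target seems occupied more often than it is.

In pull-down assays, beads collect one protein to reveal whether a partner comes along. Certain inhibitors, known as molecular tweezers, adsorb to those beads, and their activity is missed. Unplanned sticking can thus either create a result or conceal one.

Exercise.

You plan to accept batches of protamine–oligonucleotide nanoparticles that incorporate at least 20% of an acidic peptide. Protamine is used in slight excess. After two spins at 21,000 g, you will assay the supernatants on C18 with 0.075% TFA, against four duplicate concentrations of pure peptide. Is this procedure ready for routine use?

Solution. The HPLC's internal surfaces can withhold material, as the beads do, and contribute stray signal, as the wells do. Only the supernatants contain protamine, so losses need not cancel. A hypothetical 10% loss restricted to standards would turn a true loading of 25% into about 17%, failing a good batch.

The procedure needs amending, because acidic peptide can stay in the instrument and elute with the next sample, especially without protamine. Adsorption is the probable explanation, but strengthening the gradient may not help. Add 10 µL of 1.5 mg/mL protamine to 190 µL of each standard and particle-free supernatant, and calibrate with pre-spike concentrations. Treat this 75 µg/mL as provisional until the mixtures prove clear, the peaks separate, and a protamine-only blank after the highest standard shows negligible peptide.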